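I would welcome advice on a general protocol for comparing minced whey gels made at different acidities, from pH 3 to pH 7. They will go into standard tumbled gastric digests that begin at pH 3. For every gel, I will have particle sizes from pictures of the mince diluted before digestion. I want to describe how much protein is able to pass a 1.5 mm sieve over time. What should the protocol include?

Two minces with similar mean sizes can pass a sieve to different extents during digestion. Fine pH 5 whey gel passes in full, but its pH 3 counterpart leaves about a fifth of its nitrogen behind between 30 and 90 minutes. This holds for 15% isolate gel tumbled at 20 rpm, and pictures of diluted fresh mince miss it. They do correctly anticipate the pH 5 result and the poor passage of coarse pH 7 mince.

Your protocol therefore needs measured passage for each gel. Put duplicate digests through the sieve at each time, with early samples included, because the discrepancy is gone at 120 minutes. Keep the water rinse small and identical, and weigh aliquots at once. Correct filtrate nitrogen for an enzyme-and-fluids blank, and express it as a percentage of fresh mince nitrogen.

Record mixing and acidification too, since a reciprocating probe with gradual acidification towards pH 2 lets nearly all the pH 3 gel through by 30 minutes.

Keep the image estimates where sieving confirms them. For the rest, report the sieved values with the digestion method.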